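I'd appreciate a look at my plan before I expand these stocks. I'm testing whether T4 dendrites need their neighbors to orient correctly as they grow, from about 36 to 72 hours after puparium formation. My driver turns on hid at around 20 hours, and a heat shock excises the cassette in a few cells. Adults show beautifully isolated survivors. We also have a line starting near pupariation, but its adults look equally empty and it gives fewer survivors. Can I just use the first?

Keep both until you know what each removes between 36 and 72 hours. Neurons can take days to die and be cleared after hid comes on. With your later line, provisionally expect half the membrane signal to remain as growth ends. A survivor that looks isolated in the adult may have oriented among plenty of neighbors. That expectation rests on few brains, so test it directly.

Put membrane GFP alongside hid in both lines. Dissect at 36, 54 and 72 hours and in adults, with controls lacking hid at every age. At a consistent position and depth in the dendritic layer, divide mean GFP by mean neuropil counterstain to get each brain's R. Then compute loss as 1 − mean R(ablated) / mean R(control) for each age.

Take the line that leaves least during growth, provided layers and input targeting stay normal. Accept fewer survivors if necessary, and heat-shock after the cells emerge but before that driver activates. Finally, compare orientation between lines. Normal orientation supports independence only for the hours when the neighbors were mostly absent.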